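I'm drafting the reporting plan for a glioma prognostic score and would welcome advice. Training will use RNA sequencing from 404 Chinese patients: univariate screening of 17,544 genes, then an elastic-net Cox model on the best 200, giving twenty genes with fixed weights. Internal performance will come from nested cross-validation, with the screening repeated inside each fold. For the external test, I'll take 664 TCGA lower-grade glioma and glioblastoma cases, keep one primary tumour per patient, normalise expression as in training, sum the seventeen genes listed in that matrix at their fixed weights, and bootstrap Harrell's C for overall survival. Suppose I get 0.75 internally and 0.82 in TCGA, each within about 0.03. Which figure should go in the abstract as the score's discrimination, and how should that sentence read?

The natural headline is the external 0.82, because it comes from independent patients scored with weights fixed beforehand.

What could undo that is that TCGA tests only seventeen of your twenty genes. To mislead, the missing three would have to carry enough unique information to reorder many patients. Elastic net tends to spread weight across correlated genes, and prognostic genes in glioma largely track IDH status and grade together, so the two scores should rank patients very similarly. Any loss would also tend to lower C, and the omissions were dictated by the matrix, without reference to outcomes. The rise from 0.75 more plausibly reflects TCGA's wide prognostic spread, from indolent lower-grade tumours to glioblastoma.

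So the external figure holds as your headline, with the internal one beside it: "In 664 independent TCGA patients with lower-grade glioma or glioblastoma, the score, calculated from the 17 available of 20 genes without refitting, had a Harrell's C for overall survival of 0.82 (95% CI 0.79–0.85), compared with 0.75 (0.72–0.78) in nested cross-validation."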